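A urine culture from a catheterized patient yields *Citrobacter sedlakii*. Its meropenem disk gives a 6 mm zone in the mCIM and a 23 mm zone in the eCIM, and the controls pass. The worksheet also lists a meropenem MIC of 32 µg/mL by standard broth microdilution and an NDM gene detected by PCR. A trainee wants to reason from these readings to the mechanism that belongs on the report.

Each zone reflects how much meropenem survives incubation with a dense bacterial suspension. Hydrolysis shrinks the zone. EDTA binds the zinc that metallo-β-lactamases (MBLs) need, preserving the drug, so a gain of at least 5 mm after a positive mCIM is read as MBL activity.

That inference can fail in susceptible isolates. At roughly 500 times the cell density of an MIC test, a weak serine enzyme such as this species' SED-1 can use up the disk, and limited evidence suggests that EDTA may spare the drug by suppressing the cells. Missing or low MICs and absent gene confirmation therefore call for further work, including relebactam testing or sequencing before dismissal, since some true MBL producers also look susceptible and escape PCR.

Here, however, the isolate is resistant at the standard inoculum and carries NDM. Its activity needs no crowding to show itself, and a zinc-dependent enzyme accounts for the EDTA response.

The ordinary calculation applies: 23 − 6 = 17 mm. Report an NDM-type MBL producer and apply the usual precautions. No additional inhibitor work is needed.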